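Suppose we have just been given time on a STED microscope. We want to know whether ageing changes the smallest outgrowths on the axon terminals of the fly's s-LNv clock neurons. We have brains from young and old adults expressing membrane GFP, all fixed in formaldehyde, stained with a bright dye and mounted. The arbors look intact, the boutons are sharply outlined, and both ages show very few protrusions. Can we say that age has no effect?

We cannot, because a microscope resolves only what is still in the specimen. Living s-LNv boutons carry many thin filopodia, and fixation removes them while leaving the arbor looking sound. An age difference could have vanished with them, and neither STED nor a brighter dye will bring it back.

So count in unfixed brains, using the GFP's own fluorescence. Dissect one brain in physiological saline, settle it on poly-lysine-coated glass with its posterior face towards a water-immersion lens, and take fast, low-power confocal stacks. Aim to finish roughly 15 minutes after dissection, and use repeated pilot stacks to see when deterioration begins. Alternate young and old flies at the same circadian time. Match reporter, copy number and temperature, since membrane reporters and temperature may themselves affect remodelling. Score filopodia per bouton and per terminal blind, with each brain as one replicate.

What if you hope another fixative would make STED usable? Not every recipe has been ruled out. Image the same terminals before and after treatment, and divide the fixed count by the live count at both ages.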